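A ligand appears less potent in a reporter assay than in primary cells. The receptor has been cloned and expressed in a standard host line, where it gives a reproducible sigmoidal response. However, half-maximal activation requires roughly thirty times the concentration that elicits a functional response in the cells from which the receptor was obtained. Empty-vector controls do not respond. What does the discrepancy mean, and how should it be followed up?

The likeliest explanation is that the primary cells amplify the signal more efficiently. An EC50 reflects receptor number, coupling and readout as well as affinity. Cells with a large receptor reserve respond fully at low occupancy, so a thirtyfold gap need not imply a faulty clone.

The main possibilities, in order, are these:

- Coupling or surface expression is weaker in the host. Titrate the receptor, supply its preferred G protein if it is a GPCR, and check that the reporter matches the native pathway.
- Transient transfection, if used, is understating sensitivity. Plasmid copy number varies widely between cells, which titrating DNA does not fix. The effect depends on the system, so integrate the receptor and remeasure EC50 in the selected pool before redesigning the assay.
- Ligand is lost during the longer incubation. Degradation, adsorption and serum binding all reduce the free concentration. Try a 4 to 6 hour exposure in serum-free medium, with 0.1% BSA for peptides.
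- Overexpressed receptor is depleting the ligand. This matters most for high-affinity ligands, and improves with fewer cells or a larger volume.
- The native response involves another component. An accessory protein, splice variant or related receptor may be responsible. Confirm the target with a selective antagonist or knockdown, and co-express any known partner.

Start by testing one dilution series on both cell types, in matched medium, with the same early readout, such as cAMP, calcium or phosphorylation. Include a reference agonist. If the gap closes, the reporter step or its incubation conditions are responsible, and testing spent reporter medium on primary cells will reveal ligand loss. If it persists for both agonists, suspect expression or coupling. A binding assay can then help, since similar affinities point to amplification, whereas different affinities suggest an altered receptor or missing partner.

For ranking compounds, the assay is usable as it stands, provided known ligands fall in the expected order, although weak partial agonists may be missed. If native sensitivity is essential and stable expression falls short, move the reporter into a line closer to the original tissue.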